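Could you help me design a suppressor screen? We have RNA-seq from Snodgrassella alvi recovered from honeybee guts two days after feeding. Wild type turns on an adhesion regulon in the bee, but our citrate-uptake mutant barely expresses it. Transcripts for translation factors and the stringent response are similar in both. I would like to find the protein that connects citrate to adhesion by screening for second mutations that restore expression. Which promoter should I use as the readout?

Before choosing a promoter, establish that the mutant can still switch anything on, or your screen may chase a nonexistent link. Quiescent cells can retain normal proportions of translation and stringent-response transcripts. Give both strains an unrelated inducible fluorescent reporter, verified in culture. Feed separate bees inducer or vehicle soon after colonization and on day two. Score the fraction of independently labeled bacteria glowing above vehicle, and plate for viability. If living mutants respond early but not late, while wild type still responds, they are quiescent and the screen should wait. A preserved response justifies pursuing it.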